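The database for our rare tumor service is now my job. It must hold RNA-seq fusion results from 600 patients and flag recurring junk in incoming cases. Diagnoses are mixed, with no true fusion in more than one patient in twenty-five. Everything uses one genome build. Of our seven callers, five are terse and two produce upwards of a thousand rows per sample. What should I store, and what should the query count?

People will fear that a popular driver could be flagged for its true prevalence, but 4% leaves ample room beneath a 10% threshold.

I'm more concerned about adding up streams of such different volume. Strip off their labels and the dirtiest stream sets the total, with no way to discover afterwards that the others disagreed. A simple patient-by-pair table would let either verbose caller push a real fusion over the threshold, and we'd label a well-supported driver as junk.

I'll store one row per sample, pair and caller, with orientation, breakpoints and reads, so that agreement can be filtered first and frequency second. Incoming calls need three votes. The query counts patients with three votes in a single sample, divides by 600, and flags anything over 10%. It will also display per-caller frequencies, because my two verbose programs may share errors and I want to see who is behind each flag. I'll validate it by replaying confirmed cases with their own rows hidden.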